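A plant biologist would naturally assume that more bacteria deliver a gene-silencing vector to more seedlings. Yet when sprouted bottle gourd seeds are soaked for a day, success peaks at a low density and collapses at the usual leaf-infiltration density. Stress or plant defences may be responsible.

What generalises is the shape of the curve: useful output rises with input, then falls.

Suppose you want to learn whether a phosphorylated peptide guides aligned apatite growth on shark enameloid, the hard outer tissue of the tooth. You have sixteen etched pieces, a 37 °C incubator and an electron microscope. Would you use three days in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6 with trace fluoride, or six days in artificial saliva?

The faster option raises the input without showing that output is still climbing, and past the peak, competing effects win. The parts correspond in pattern, though not in mechanism.

| Part | Seeds | Enameloid |
|---|---|---|
| Input | Bacterial density | Supersaturation |
| Wanted output | Silenced seedlings | Aligned crystals |
| Suspected rival | Stress or defences | Spontaneous precipitation |
| False verdict | Poor vector | Poor template |

On ordinary enamel, concentrated buffer can leave coated and uncoated samples alike disordered, even with trace fluoride. Suspect the same of enameloid until you have checked.

Choose artificial saliva, replacing it daily, and give the peptide about six days before rejecting it. That duration comes from enamel and is only a starting point. Use four coated and four uncoated pieces, and put the other eight through the buffer for comparison. Aligned growth confined to coated pieces in saliva would show that the buffer conceals a working template.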